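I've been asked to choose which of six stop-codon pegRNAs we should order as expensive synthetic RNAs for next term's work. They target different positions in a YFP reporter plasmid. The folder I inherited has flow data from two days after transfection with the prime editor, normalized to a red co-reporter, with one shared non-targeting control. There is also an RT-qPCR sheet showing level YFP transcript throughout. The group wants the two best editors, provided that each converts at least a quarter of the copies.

The natural first move is to sort by YFP loss and buy the top two that pass a quarter. But a nickase brought to the reporter can depress protein without editing, so a weak guide could pass. If that background varies by site, even the order could be wrong. Level transcript doesn't reassure me, since the effect can leave mRNA untouched.

I therefore need six more conditions, pairing each pegRNA with H840A nickase that has no reverse transcriptase, and keeping any second nicking guide. I'll run these (K) beside the full editor (P) and the non-targeting control (N), taking DNA and normalized fluorescence at 48 hours.

Both the ranking and the cutoff will rest on amplicon deep sequencing, as exact edits over all aligned reads. Indels get their own column.

For each guide I'll also calculate background, 1 − K/N, and see whether 1 − P/K tracks the reads across replicates. That estimate is unvalidated, so sequencing settles any conflict. I can't rescue the old spreadsheet with a blanket discount, and the purchase will have to wait.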